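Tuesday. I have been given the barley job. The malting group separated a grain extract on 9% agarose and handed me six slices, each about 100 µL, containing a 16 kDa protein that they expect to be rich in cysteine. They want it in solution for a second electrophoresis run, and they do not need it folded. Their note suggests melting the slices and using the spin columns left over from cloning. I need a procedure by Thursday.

The cysteines catch my eye, since I am about to heat this protein. With the cloning routine, I expect it to bind the silica and mostly stay there, perhaps as oxidized, crosslinked aggregates. That explanation is unproven, but the timing matters: reductant must go in before melting. Putting it only in the eluent is insufficient.

Each slice gets 1,000 µL of 7.5 M NaI and 400 µL of 3.75 M NaCl, giving 5 M iodide, 1 M chloride and 0.6% agarose. Then I add 15 µL of fresh β-mercaptoethanol, about 1%. I will bring the pH just below 5, which modestly helps proteins under about 25 kDa bind.

I will heat only until the gel dissolves, load in portions, and rinse with absolute ethanol, since water or 70% ethanol would strip protein off. Elution will be in 0.1% SDS, 20 mM Tris, pH 8.

The size of the benefit is uncertain, so I will first process a known amount with and without reductant and compare the eluates against input dilutions.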